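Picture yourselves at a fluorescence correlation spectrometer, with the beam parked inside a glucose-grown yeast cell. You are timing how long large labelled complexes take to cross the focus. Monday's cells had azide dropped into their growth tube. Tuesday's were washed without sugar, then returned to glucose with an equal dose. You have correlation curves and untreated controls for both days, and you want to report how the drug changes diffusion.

How azide reaches yeast changes how much it slows their contents. Direct addition can cause about twice the slowing seen after washing, possibly because it acidifies the cytosol more. Averaging Monday with Tuesday would therefore blend two cell states. Instead, split one culture, run both deliveries together, and calculate 1 − crossing time(untreated)/crossing time(treated) for each. Measure ATP, pH and volume alongside, then stick to one protocol. That twofold estimate rests on tracking only a couple of particle types, so let your paired measurement set the size for your complexes.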